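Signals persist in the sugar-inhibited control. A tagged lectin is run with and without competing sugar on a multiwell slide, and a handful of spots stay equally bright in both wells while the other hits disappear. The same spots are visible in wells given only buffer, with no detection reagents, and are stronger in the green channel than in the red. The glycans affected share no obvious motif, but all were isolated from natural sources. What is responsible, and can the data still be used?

The spots are autofluorescent, most likely from pigments or other impurities that copurified with the natural glycans, or from a fluorescent label used in their isolation. Signal without detection reagents rules out the lectin and antibodies, and stronger green emission is typical.

The hits that disappear with competing sugar remain usable. For the affected spots:

1. Subtract each spot's buffer-only signal, measured at identical scanner settings.
2. Report bright or saturated spots as uninterpretable, since their fluorescence could hide weak binding.
3. Next time, prescan the slide and detect in the red channel with a dye such as Alexa 647.
4. If one of these glycans matters, repurify it or test it in a plate assay with colorimetric detection.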